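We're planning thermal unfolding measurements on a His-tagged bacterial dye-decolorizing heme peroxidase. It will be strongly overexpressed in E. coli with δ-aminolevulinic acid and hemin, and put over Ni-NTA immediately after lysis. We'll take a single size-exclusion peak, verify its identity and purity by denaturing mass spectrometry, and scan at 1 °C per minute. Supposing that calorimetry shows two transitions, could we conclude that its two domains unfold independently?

A contaminating protein would be the first suspect for an extra transition, but your purity check deals with that. What remains is that you're treating one polypeptide as one species, although it can exist with or without a cofactor. Overexpression can deliver both forms, even from well-supplied cells, and their matching tags and similar sizes let them travel together through purification.

Bound heme often stabilizes a protein. Your lower transition could therefore be empty peroxidase and your upper one loaded peroxidase, and you would be describing two populations as two domains. Denaturing mass spectrometry won't distinguish them, because it releases noncovalent heme.

For your enzyme this is only a suspicion. Among CYP152 P450s, about half the purified protein can lack heme despite supplementation, ferrochelatase and chaperones. That shortfall is unexplained, but incubating the lysate with hemin lifts occupancy to around 75%. A peroxidase may respond differently.

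Test this by dividing a small batch of clarified lysate. Process one portion as planned. To the other, add 0.02 mg hemin per mg total protein and allow 16 hours, preferably with gentle mixing in the cold and dark, then centrifuge and purify identically. Determine heme per chain and activity for both, and scan them. If occupancy rises and the two peaks reflect a mixture, the upper should grow at the expense of the lower. Don't require the lower one to vanish, since even a successful lysate incubation may leave a quarter of the protein empty.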